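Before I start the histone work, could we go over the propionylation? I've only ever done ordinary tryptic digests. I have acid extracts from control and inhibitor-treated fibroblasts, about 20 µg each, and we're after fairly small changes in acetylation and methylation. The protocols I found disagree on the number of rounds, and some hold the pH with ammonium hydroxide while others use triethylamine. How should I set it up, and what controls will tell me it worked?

I'd do two rounds before trypsin and two after, since incomplete labeling can mimic small changes. Ammonium hydroxide works, but consumes anhydride, so I prefer triethylammonium bicarbonate (TEAB) with fresh triethylamine.

1. Dissolve each extract in 30 µL of 100 mM TEAB.
2. Add 10 µL fresh propionic anhydride in acetonitrile (1:3), immediately restore pH 8 with triethylamine, and incubate for 15 minutes. Dry and repeat.
3. Digest overnight in TEAB with 1 µg trypsin at 37 °C, then label twice more.
4. Reverse hydroxyl propionylation with 0.5 M hydroxylamine at alkaline pH for 20 minutes, acidify and desalt.

Practice on spare extract, then process both groups together with triplicates of a pooled sample. Search with variable propionylation, aiming for over 95% labeling and pool variation well below your expected effect. Unacetylated recombinant histone reveals artifactual acetylation. Even fresh triethylamine can carry acetaldehyde, which condenses with peptide N-termini, so include variable N-terminal +26.016 Da in the practice search. It may be negligible, but if it isn't, switch to ammonium hydroxide.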